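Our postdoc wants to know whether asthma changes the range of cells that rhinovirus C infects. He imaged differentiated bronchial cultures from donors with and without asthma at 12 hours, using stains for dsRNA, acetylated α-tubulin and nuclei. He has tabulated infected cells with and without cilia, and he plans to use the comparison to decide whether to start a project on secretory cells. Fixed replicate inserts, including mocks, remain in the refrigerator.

Most people would begin by testing the tuft-negative fraction between donor groups. That fraction can mix truly non-ciliated cells with ciliated cells whose apical tubulin dispersed after infection. Greater damage in one group could then look like a shift toward secretory cells.

Before choosing a project, he should add FOXJ1 to the panel on the replicates, because it generally persists at 12 hours. After thresholding on donor-matched mocks, he should trace each dsRNA signal to its nucleus and count FOXJ1-positive cells as ciliated. Unmistakably tufted FOXJ1-negative cells are included but flagged. He can then compare two quantities per donor: ciliated infected cells divided by all scorable infected cells, and the share of infected FOXJ1-positive cells without tufts. The first addresses cell preference, and the second addresses altered cilia. Calling the remaining cells secretory requires its own marker.

Reports from different labs conflict, so he should verify the effect in both groups. Tuft loss should exceed that in uninfected neighbors and mocks, and tufted infected cells should rarely lack FOXJ1.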